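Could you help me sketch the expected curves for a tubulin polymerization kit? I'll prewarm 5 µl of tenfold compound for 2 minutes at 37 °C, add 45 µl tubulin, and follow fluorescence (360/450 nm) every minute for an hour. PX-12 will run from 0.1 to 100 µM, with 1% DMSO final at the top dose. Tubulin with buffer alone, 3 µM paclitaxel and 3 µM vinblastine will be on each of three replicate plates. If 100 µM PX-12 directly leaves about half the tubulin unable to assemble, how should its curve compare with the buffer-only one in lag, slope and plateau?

Let's put the amounts on the board. Assuming a typical kit with 2 mg/ml tubulin and glycerol, we have roughly 18 µM dimer after mixing. At 100 µM, PX-12 supplies about five molecules per dimer, against twenty cysteines, so there is enough to disable half. We'll treat that half as inert, leaving 9 µM active.

Now we ask whether polymer simply halves. Assembly stops when free active tubulin falls to the critical concentration, which we can put at roughly 2–5 µM. The control makes 13–16 µM polymer and the treated well makes 4–7 µM, or about 30–45% as much. Nucleation depends on a higher power of concentration, so it suffers more, and we get fewer microtubules, each growing more slowly.

Next, the treated well contains 1% DMSO, which favours assembly, while the buffer control has none. To hide our effect, it would have to compensate for losing half the tubulin. That is unlikely at 1% in a buffer already rich in glycerol, and even abolishing the critical concentration would only bring the plateau to around 55–70% of control. A matched DMSO well is still the better reference for small effects.

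Finally, we have timing. Two minutes of warming does little to the compound, but it meets tubulin only as assembly starts. If modification takes several minutes, some nucleation escapes and the lag changes less than we predict.

So we draw the PX-12 curve with a longer lag, plausibly twice as long or more, a maximum slope roughly a quarter of control or less, and a plateau rise about a third to a little under half of control, measured above starting fluorescence. It may still be climbing at 60 minutes, so the last reading could understate its plateau. Paclitaxel should rise sooner and faster than buffer alone, while vinblastine should be strongly suppressed.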